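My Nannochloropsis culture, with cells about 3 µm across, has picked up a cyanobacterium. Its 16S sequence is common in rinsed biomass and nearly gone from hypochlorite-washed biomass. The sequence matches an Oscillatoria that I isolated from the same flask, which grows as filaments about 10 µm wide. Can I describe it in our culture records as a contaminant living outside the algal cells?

Yes, you can. Loss after bleaching is ambiguous when a bacterium could live inside its host, because internal DNA might be damaged or an abundant extracellular stage removed. In that case, you would leave its location unresolved until you had imaged it. Your filaments, however, are about three times as wide as an entire algal cell, so there can be no internal population to overlook. Record both read percentages and the dimensions, and call it an extracellular contaminant as planned. You need no further localization work for that statement.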